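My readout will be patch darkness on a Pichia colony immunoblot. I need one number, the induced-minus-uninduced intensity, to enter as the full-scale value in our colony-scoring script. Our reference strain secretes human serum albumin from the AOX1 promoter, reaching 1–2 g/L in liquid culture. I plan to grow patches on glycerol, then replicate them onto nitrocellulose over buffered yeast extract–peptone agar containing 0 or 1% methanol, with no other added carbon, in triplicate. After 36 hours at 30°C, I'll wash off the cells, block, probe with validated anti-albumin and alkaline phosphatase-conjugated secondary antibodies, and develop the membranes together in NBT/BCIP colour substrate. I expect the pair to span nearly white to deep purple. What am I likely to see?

Your methanol patches should turn deep purple, since a strain that secretes grams per litre will be depositing albumin directly onto a protein-binding membrane for 36 hours. To get a nearly white partner, though, the patches without methanol must stay near the detection limit of a very sensitive stain.

That depends on how far AOX1 is switched off. Glycerol and glucose repress it, and methanol strongly induces it, but removing the repressing carbon source allows some expression even without methanol. Your 0% plates provide that derepressed condition. Any glycerol carried over should soon be consumed or diffuse away, while yeast extract and peptone will keep the cells making protein. Expression could plausibly reach a per cent or so of the induced level.

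Using your liquid titre as a rough guide, 1% corresponds to 10–20 ng per microlitre, so even a few microlitres' worth from a patch would deposit tens of nanograms. Alkaline phosphatase with NBT/BCIP can detect around a nanogram or less in a small spot, so even tenfold less leakage could be visible. Meanwhile, the induced patches cannot become a hundred times darker, because membrane binding and colour development both saturate.

Your validated antibody won't remove this signal, because it is real albumin. Triplicates and shared development would make the compressed difference reproducible without making it a true full scale. Stopping development early could lighten the 0% patches, but it would not make them a zero-secretion baseline.

I therefore expect clearly purple patches on both membranes, possibly almost equally dark. Their difference risks being much too small, which would make your script exaggerate noise and push ordinary colonies off scale. Make the uninduced plate a repressing one, with ample carbon such as 2% glucose and no methanol, and develop a spotted albumin dilution series alongside so you can stop before the colour saturates. Then use methanol minus glucose as your full-scale value.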